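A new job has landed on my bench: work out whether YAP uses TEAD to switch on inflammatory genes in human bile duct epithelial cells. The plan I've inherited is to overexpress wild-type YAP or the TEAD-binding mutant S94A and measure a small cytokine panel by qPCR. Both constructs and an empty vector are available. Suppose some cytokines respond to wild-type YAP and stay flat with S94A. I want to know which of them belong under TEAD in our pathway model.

The essential step is to deplete TEAD in cells whose YAP is still wild-type. A flat line with S94A would tell me that a gene needs that region of YAP, without telling me which partner it needs.

My reason comes from MCF-10A mammary cells. There, S94A fails to induce IL6 or mammospheres, but TEAD knockdown increases both in the presence of overexpressed wild-type YAP. The mutant also associates less with serum response factor (SRF), which is probably why it fails. It isn't established that this carries over to bile duct cells, so I'll measure the outcome without assuming its direction.

First, I'll obtain shRNA that targets TEAD1, TEAD3 and TEAD4 together, the combination that works in MCF-10A, along with a control shRNA.

Second, I'll put each into wild-type YAP cells and into empty-vector cells, giving four groups. The vector pair matters because knockdown also takes away whatever TEAD does without YAP. In the mammary cells, even TEAD that cannot bind YAP suppresses IL6, so I mustn't attribute any rise automatically to the YAP–TEAD complex.

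Third, I'll make sure CYR61 and ANKRD1 go down. Without that, a surviving cytokine response could simply mean a failed knockdown. I prefer these to CTGF, which needs SRF too in MCF-10A.

Fourth, I'll run the panel on the same RNA and work out YAP's induction over vector under each shRNA, checking whether the baseline itself has moved.

Fifth, I'll judge every cytokine separately. Agreement between mutant and knockdown for one gene doesn't validate the mutant for the next, and seeing S94A in the nucleus wouldn't do so either.

Genes that lose their induction when TEAD is depleted will go under TEAD in the model. Those that YAP still induces will be drawn as needing the serine 94 region, with no partner attached.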